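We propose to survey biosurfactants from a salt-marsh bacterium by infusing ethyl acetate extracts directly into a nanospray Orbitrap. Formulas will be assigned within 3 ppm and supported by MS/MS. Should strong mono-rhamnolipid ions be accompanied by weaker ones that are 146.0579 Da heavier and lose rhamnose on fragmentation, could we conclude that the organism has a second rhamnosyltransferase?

Reviewer's comment: The inference assumes that an energetic step does only its assigned job. Fragile molecules under such conditions may lose or gain groups, so the analyst sees more kinds than were supplied. In synthesis, deprotecting a very electron-rich aryl bromide with hydrochloric acid can deliver debrominated and chlorinated compounds too, probably because the acid frees the bromine.

Here the spray could be supplying the additional compounds, and we would credit an enzyme with the instrument's work. Accurate mass and sugar loss wouldn't tell the difference.

In electrospray LC-MS, mono-rhamnolipids can apparently acquire a rhamnose and appear as di-rhamnolipids, so the heavier ion need not be the parent. I can only suspect the same of nanospray, but infusion discards the retention times that would reveal it. Please infuse pure mono-rhamnolipid at a matching concentration and look for the heavier ion. Also run the extracts on a C18 gradient that resolves mono- and di-rhamnolipid standards. A genuine di-rhamnolipid should have its own, earlier peak, whereas a weak signal exactly tracking the mono-rhamnolipid should be reported as a suspected artifact. Propose the search for a second enzyme only on the strength of a separate peak.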